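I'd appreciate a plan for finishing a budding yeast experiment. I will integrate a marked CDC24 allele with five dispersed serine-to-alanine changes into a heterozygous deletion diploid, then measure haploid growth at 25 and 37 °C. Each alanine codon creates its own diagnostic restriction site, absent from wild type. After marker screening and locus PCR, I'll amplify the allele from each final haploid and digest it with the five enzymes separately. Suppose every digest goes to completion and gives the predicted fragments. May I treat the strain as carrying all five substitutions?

Digest patterns like these arise because an enzyme cuts only where its recognition sequence is present in the amplified DNA. Your template is the final haploid's genome, and each diagnostic site exists only when the corresponding codon has been changed. Complete cutting at all five therefore shows that all five substitutions were retained, so the answer is yes.

The trouble with multisite CDC24 integrations comes when a strain is accepted on marker exchange and locus PCR alone. Those report the marker's position, and haploids that pass can still be wild type at one or both of the sites nearest the 5′ end. That is the usual reason to sequence the whole allele from the finished strain. Your assay also starts with PCR, but it goes on to read every substituted site, including those two. A wild-type codon would show up as a missing cut.

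You can carry on as you intended.

1. Select transformants, check that the deletion marker has been replaced, and confirm the locus by PCR.
2. Sporulate, dissect, and streak the marked haploids to single colonies.
3. Prepare genomic DNA from each haploid you will use, and amplify the allele across all five positions. Amplify wild-type CDC24 alongside it.
4. Digest each product with each enzyme separately. Use the wild-type product to show the pattern without the diagnostic cut, and a product from the input construct to show that the enzyme is working.
5. Run the digests side by side, and keep haploids that cut completely into the predicted fragments in all five reactions. File the gel image with the strain record.
6. Grow replicate cultures of those haploids and a matched wild-type control at both temperatures, and compare doubling times.

With the digests you describe, you have no missing substitutions to work around and no reason to move to a centromeric plasmid. Record the strain as the five-alanine mutant and begin the growth measurements.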